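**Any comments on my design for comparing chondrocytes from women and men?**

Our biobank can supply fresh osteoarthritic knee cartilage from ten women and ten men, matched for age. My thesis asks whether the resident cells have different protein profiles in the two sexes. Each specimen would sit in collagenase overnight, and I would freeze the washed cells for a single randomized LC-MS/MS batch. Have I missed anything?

**Accepted answer**

By the time you freeze those cells, they will already have changed. Chondrocytes keep regulating their genes during digestion, leaving hundreds of proteins at different levels than in cells fixed beforehand. HMOX1 ends up about two orders of magnitude higher. Identical handling will not tell you whether a sex difference existed in the knee or appeared overnight.

Add a fixation step at the very start. Hold 1.5 g of chopped cartilage for 2 hours at 4°C in 0.1% paraformaldehyde and wash with PBS. Follow with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with shaking, each at 37°C in high-glucose DMEM containing 10% fetal bovine serum. Wash the cells and dissolve them in 5% SDS buffer. Such mild fixation still allows cell release and coverage of roughly 7,000 proteins.

Whether fixed cells lose some protein along the way is an open question, so describe your abundances as estimates. Fix all twenty specimens on arrival, keeping back a piece of each undigested to confirm the hits your thesis rests on.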